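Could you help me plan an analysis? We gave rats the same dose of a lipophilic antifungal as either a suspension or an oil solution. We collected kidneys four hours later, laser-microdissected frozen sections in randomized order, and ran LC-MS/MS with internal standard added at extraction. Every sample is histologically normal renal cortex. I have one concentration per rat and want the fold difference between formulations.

Microdissection can recover different fractions of a drug from different tissues, so comparisons between tissue types need anchoring to homogenates from the same animals. Your samples, however, are all normal cortex, handled alike. Any proportional loss is shared by the groups and cancels in their ratio, so you need no homogenates for this question.

Go ahead with the ordinary analysis. Log-transform the concentrations, calculate the difference between group means with a Welch confidence interval, and exponentiate. Report that fold difference, bearing in mind that the absolute concentrations could still read low.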